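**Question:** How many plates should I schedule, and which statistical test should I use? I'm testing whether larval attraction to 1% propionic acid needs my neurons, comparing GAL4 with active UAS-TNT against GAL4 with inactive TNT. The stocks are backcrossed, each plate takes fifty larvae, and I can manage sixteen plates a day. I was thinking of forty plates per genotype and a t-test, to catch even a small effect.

**Best answer:** Before counting plates, notice that your contrast changes two things together: whether the cells work, and which stock supplied a parent. Replication shrinks random error but leaves a built-in difference untouched, so greater power makes you likelier to declare that difference significant.

In this assay, the active TNT strain can evidently be less attracted without a driver, backcrossing notwithstanding, although the evidence is limited and the cause uncertain. Your t-test could convincingly implicate neurons that do nothing, because inactive TNT doesn't control for this.

Schedule a pilot first, with each TNT line crossed to the background strain, plus driver with inactive TNT. Fix the lowest dose that attracts all three robustly and similarly, with 5% among those tried. Then divide your eighty plates among all four genotypes, running four of each daily.

For each plate, calculate (O − S)/(O + S) from the counts in the odor and solvent zones. Fit a two-way ANOVA on driver presence and TNT form, and report the interaction contrast with its confidence interval. In post-hoc tests, silenced larvae must differ from both driver with inactive TNT and active TNT alone.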